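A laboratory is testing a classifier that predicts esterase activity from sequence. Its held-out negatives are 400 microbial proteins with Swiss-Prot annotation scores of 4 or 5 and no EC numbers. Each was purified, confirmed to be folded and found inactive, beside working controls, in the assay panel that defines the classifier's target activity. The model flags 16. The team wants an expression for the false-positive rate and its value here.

A negative set contains whatever its selection rule lets through. When that rule is merely a missing EC number and catalytic-activity annotation, enzymes can enter, because even extensive records may mention catalysis only elsewhere.

Suppose a fraction c of N negatives is actually active. The model flags a fraction s of those and a fraction f of the inactive remainder. It therefore makes Ncs + N(1 − c)f positive calls, and dividing by N gives

apparent rate = cs + (1 − c)f.

This exceeds f whenever c is above zero and s exceeds f. With negatives chosen by missing annotation, one would therefore grade the records by their other evidence and compare predictions across grades before interpreting the rate.

These 400 proteins, however, were each assayed and found inactive for the very activity being predicted. Their labels rest on measurement, so c is effectively zero and the expression reduces to f. No annotation audit is needed.

The ordinary calculation stands: 16/400 = 4%. The team should report that false-positive rate with a binomial confidence interval.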